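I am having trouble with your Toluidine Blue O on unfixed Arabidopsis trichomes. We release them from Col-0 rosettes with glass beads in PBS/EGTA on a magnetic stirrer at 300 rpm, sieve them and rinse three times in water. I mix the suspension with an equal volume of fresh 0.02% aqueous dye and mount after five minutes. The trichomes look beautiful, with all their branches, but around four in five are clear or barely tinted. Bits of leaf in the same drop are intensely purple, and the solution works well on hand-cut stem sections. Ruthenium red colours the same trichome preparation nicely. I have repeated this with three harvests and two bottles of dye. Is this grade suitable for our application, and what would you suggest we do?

The grade is very unlikely to be the problem, since the dye stains your stem sections and the leaf fragments in the same drop. I suggest staining for an hour. Five minutes suits sections and vortexed trichomes, but gently stirred ones take up toluidine blue slowly, probably because their surface is less damaged. The ruthenium red result fits: that stain is much less sensitive to the release method, and indicates that pectin is still present.

Mix 20 µL of rinsed suspension with 20 µL of your 0.02% dye in a closed tube and leave it for 60 minutes in the dark at room temperature. Most cells should turn pink-purple, evenly or with speckles, and keep their branches. An hour is a starting point, so extend it if many remain pale. As a positive control, vortex an aliquot with glass beads, rinse and stain for five minutes.

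If two hours is not enough, press on the coverslip to crack some trichomes, draw fresh dye underneath and watch for five minutes. Purple spreading from the breaks would point to an access problem. You could then try 70% ethanol for 30 to 60 minutes, followed by a water rinse, or 0.05% dye with 0.01% Tween 20. Try these on small portions first, as each needs its own staining time.

If even crushed cells remain pale, stain in a larger volume of dye in dilute buffer at pH 5 to 6 and remove the leaf debris, which competes for dye. Always mount in water, as alcohol after staining weakens the purple colour.

If you simply need to show pectin, your ruthenium red method already does that. For comparisons between genotypes, release all samples identically, try 5, 30, 60 and 120 minutes, and adopt one time at which the stained fraction has levelled off in all of them. Count pale cells in the total too, or the comparison may mostly reflect damage.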